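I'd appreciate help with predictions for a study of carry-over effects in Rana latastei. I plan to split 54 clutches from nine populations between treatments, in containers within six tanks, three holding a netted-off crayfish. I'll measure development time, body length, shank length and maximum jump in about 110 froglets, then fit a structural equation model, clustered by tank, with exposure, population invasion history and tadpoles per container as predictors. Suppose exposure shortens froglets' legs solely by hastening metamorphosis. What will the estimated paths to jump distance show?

A tadpole in an exposed tank smells crayfish for weeks but cannot be caught. Under your supposition, it responds by metamorphosing sooner and leaves the water with shorter legs. Those legs accelerate it over a shorter distance, so it should jump less far.

One concern is its state when tested. A froglet still resorbing its tail jumps poorly, while one that emerged early and waited for a common test date has had time to grow or lose condition. Either could create a path to jumping that bypasses leg length. That would require stage or waiting time to differ systematically with treatment, however, and testing each animal at the stage you use to score development time leaves little room for it.

The tadpole also shares its water with its neighbours, so exposure is replicated across only six tanks. Clustering leaves the path coefficients unchanged, but standard errors from so few clusters are unreliable and often too small. This affects your confidence in the exposure path rather than its expected sign, and the downstream paths also draw on variation within tanks.

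I would expect a negative path from exposure to development time, a positive path from development time to shank length, and a positive path from shank length to jump distance. Their product gives a negative indirect effect of exposure on jumping, with some of it passing through body length if you model that as a cause of shank length. The direct path from exposure to shank length should be near zero. So should the direct paths from exposure and development time to jumping once morphology is included, provided neither separately alters muscle performance or motivation. Exposed froglets would thus jump less far overall, with the cost appearing in the indirect and total effects.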